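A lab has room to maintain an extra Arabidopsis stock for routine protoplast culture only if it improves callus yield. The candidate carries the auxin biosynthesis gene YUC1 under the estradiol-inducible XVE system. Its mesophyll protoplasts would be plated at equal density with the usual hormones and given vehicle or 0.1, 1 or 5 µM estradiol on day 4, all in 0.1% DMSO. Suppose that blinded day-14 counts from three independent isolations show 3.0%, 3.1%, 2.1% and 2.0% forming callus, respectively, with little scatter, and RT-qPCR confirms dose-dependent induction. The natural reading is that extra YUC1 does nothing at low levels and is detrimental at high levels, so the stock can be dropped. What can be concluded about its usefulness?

The stock is worth keeping if it yields more callus than the line already in use. Equal plating density, matched DMSO, blinding and consistent isolations make the fall from about 3% to 2% credible. That fall could reflect excess auxin or estradiol itself, but either way the higher doses offer no benefit on this schedule.

The claim that a little extra YUC1 does nothing rests on 3.0% versus 3.1%, and assumes that vehicle-treated cells have no extra YUC1. XVE can be tightly controlled in intact plants, but basal expression depends on the insertion site and cell state. These cells have lost their walls and are dedifferentiating in hormones, so tight control cannot be assumed. Dose-dependent RT-qPCR shows that estradiol raises expression above the line's own baseline, without showing that this baseline matches wild type.

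Leakage could matter because YUC1 is an enzyme acting over days, and auxin responses typically rise, level off and fall. If basal expression already brings the cells near their optimum, slight induction would add nothing and stronger induction would reduce yield, just as observed. The same pattern would arise if the supplied hormones were already sufficient and the transgene never helped. A routine stock yielding 1% would make the candidate a threefold improvement, whereas one yielding 3% would make it redundant. Since all four treatments use the transgenic line, they cannot distinguish these cases.

Day-4 induction therefore gives no useful gain at the tested doses, but the stock's usefulness remains undetermined. It should be retained for a side-by-side comparison with the routine stock, both without estradiol and with the same replication and blinded scoring, and dropped only if it shows no worthwhile advantage.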